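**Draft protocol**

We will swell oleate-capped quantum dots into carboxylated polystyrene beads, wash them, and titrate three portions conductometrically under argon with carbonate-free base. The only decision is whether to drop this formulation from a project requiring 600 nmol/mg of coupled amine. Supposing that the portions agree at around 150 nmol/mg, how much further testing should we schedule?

**Comments**

Carbon dioxide is the usual worry, but your argon and base take care of it. More interesting is that total acid is serving as a proxy for usable sites, and a total flatters any one of its components. These dots gather on the surface, probably blocking carboxyls, so coupling can fall to a third while titration rises. Accepting beads on that basis would be unsafe.

To mislead you, however, the overestimate would have to carry the beads past your threshold. Each coupled amine needs a carboxyl, and even this generous count would supply only a quarter of your requirement. Any correction would strengthen the rejection.

1. Run the three titrations as drafted.
2. Report the mean and spread as titratable acid.
3. If they agree near 150 nmol/mg, drop the formulation without further testing.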